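Whatever stays constant in a mixture can drown out whatever changes. I've been reading about drug nanocrystals, where sparse needles grow during storage, probably from material shed by dissolving small particles. Light scattering mostly reports the abundant small ones, and may not sample the needles at all, so a deteriorating batch can pass as stable.

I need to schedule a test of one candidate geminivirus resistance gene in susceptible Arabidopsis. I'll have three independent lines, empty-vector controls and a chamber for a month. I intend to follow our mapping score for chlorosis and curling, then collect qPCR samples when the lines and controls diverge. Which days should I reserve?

My trigger is a composite too, so its steadiest ingredient could hold it flat. Curling would be my abundant particles and chlorosis my overlooked needles. I could wait all month and miss the protection.

A single gene can keep plants green and cut virus tenfold or more while they curl almost like controls. Timing matters as well, since small curling differences can vanish by two weeks and green lines can yellow by four. I'll reserve days 10, 14 and 28 for scoring each symptom separately, adjusting to the controls' progress. I'll sample young leaves at day 14 regardless, and judge each symptom against susceptible controls and viral load, without expecting the donor's health.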